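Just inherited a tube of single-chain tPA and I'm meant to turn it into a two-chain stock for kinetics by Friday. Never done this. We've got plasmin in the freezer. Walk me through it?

Start with a small pilot. Use tPA at about 0.5 mg/mL in 50 mM HEPES, 150 mM NaCl and 0.01% Tween 80, pH 7.4. If your stock contains arginine, retain it for solubility. Add one plasmin per 100 tPA molecules, incubate at 37 °C, and sample into reducing SDS buffer at 0, 15, 30, 60 and 120 minutes, heating immediately.

On a 12% gel, the 65–70 kDa band should become chains around 30–35 kDa. If conversion stalls, add more plasmin.

Scale up using the earliest complete time, saving some untreated tPA. Remove plasmin with aprotinin-agarose, or add a tenfold molar excess of aprotinin over plasmin. Choose the resin for plasminogen activation kinetics, because soluble aprotinin inhibits the readout. Check for residual plasmin with S-2251, remeasure concentration, and freeze aliquots at −80 °C.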